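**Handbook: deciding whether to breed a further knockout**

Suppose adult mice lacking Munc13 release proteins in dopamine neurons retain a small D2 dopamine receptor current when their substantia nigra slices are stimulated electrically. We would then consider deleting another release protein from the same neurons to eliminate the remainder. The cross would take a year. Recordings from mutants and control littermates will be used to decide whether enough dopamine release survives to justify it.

In these mutant slices, the α2 adrenergic agonist UK14,304 reversibly removes about half the evoked current, against a sixth in controls. That portion probably comes from norepinephrine axons, which the new deletion would miss.

1. Record several dopamine neurons per genotype at −55 mV, blocking AMPA, NMDA, GABA-A and GABA-B receptors to exclude their currents.
2. Deliver five pulses (40 Hz, 250 µA) each minute. Average three stable peaks as your reference.
3. Apply 1 µM UK14,304 for eight minutes and average three peaks to measure what resists it.
4. Switch to the α2 antagonist idazoxan, 1 µM, for eight minutes and average three more. Recovery excludes a fading recording; without recovery, run a vehicle control.
5. Report baseline and drug-resistant amplitudes for both genotypes, because baseline alone could exaggerate what another deletion can remove.

If nothing drops, plan from baseline. If the drop reverses, plan conservatively, and approve the cross only if you could detect a further loss from the drug-resistant current.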